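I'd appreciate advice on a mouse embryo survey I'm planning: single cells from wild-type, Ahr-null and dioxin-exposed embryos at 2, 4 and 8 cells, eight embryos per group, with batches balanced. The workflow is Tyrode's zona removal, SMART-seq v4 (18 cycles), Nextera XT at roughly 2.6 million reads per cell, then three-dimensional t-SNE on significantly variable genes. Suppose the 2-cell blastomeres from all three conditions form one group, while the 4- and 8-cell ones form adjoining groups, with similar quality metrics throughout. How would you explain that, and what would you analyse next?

Variable-gene selection and t-SNE emphasise the strongest expression differences without using stage labels. They can exaggerate gaps, but with balanced batches and similar quality, they would not sort cells by stage unless the transcriptomes differed.

Your pattern therefore reflects development. Two-cell blastomeres combine abundant maternal RNA with transient genome-activation transcripts, whereas 4- and 8-cell blastomeres share more of the embryonic programme. At two cells, any Ahr or dioxin effect is small beside that transition.

Next, compare conditions within each stage, summing counts per embryo so that embryos are your replicates. Then examine AHR targets such as Cyp1a1, pluripotency and trophectoderm regulators such as Pou5f1, Sox2 and Cdx2, and variability between sister blastomeres.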